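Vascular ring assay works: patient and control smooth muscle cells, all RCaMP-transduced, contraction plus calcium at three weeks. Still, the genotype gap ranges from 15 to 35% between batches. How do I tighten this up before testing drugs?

I'd start by making every batch from the same large frozen banks, because smooth muscle cells drift in contractile state with passage and confluence. Use one passage number and a fixed interval from thaw to casting, and qualify each bank by calponin and MYH11 staining. If the cells are iPSC-derived, differentiation is probably your largest source of variation.

First, though, plot the absolute patient and control values from your existing batches. If one genotype moves, suspect that line's preparation. If both move, look at shared reagents and handling. Check the scatter within batches too: with 15% variation between rings and four rings per group, sampling alone could produce your whole range, and more rings would be the fix.

Ring construction comes next. Reserve single lots of serum and matrix, standardise viable cell number, and cast both genotypes together in mixed plate positions. Keep the last feed, temperature and any preload constant. Record ring thickness and the response to 60 to 80 mM KCl. If normalising to KCl removes the variation, the amount of functional muscle is probably changing, but keep the raw values because normalising can also erase a real contractile defect.

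RCaMP is worth checking, since three weeks of calcium buffering could weaken controls while relieving a calcium-driven defect in patient cells. Transducing once before banking, with matched expression, removes a variable but wouldn't cancel that bias, so bank untransduced cells too. Your rings may be unaffected. To find out, compare absolute contraction and the gap in untransduced, empty-vector and RCaMP rings of both genotypes, matching viral doses. If RCaMP shifts the gap, measure the defect and test drugs in untransduced rings, with calcium from sister rings briefly loaded with Fura-2. Drop the extra groups once you can exclude a meaningful shift across batches.

Then run three batches with about eight rings per genotype, and set acceptance limits for control contraction and the minimum gap before seeing any drug data. Include vehicle-treated rings of both genotypes in every run and analyse with batch as a blocking factor. For acute drugs, measure each ring before and after dosing, alongside vehicle time controls. A gap that always points the same way is already workable, so size the study for the 15% end.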